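A hearing researcher would naturally expect the Myo7a promoter to work in every cochlear hair cell, since all contain the protein. However, it follows just one version of the transcript, and is practically silent in outer hair cells at the cochlear base, which probably use another.

An immunologist might equally trust antibodies that clear nearly all circulating neutrophils. Yet some still reach an implanted gel, possibly enough to keep degrading it, making the cells seem unnecessary. Each tool appears comprehensive while sparing cells that matter.

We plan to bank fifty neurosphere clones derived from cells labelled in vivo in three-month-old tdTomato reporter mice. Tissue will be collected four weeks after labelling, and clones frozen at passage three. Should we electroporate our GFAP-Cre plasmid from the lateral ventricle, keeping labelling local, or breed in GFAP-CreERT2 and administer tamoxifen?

The shared promoter name suggests equal coverage, but a plasmid acts only where it enters, and bypassed cells keep growing without a label. Sphere founders are the counterpart of the silent hair cells and spared neutrophils, so electroporation would leave healthy cultures with nothing fluorescent to bank.

Unlike the cochlear gap, this one survives a change of promoter, probably because it arises from delivery. Adult electroporation labels mostly the ependymal layer and yields essentially no marked spheres, even after eight weeks. Use the cross.

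1. Give tamoxifen to about three GFAP-CreERT2 reporter mice, expecting deeper astrocytes to recombine too.
2. Count spheres above a preset size, excluding 5–10-cell clusters.
3. Passage positives to verify self-renewal.
4. Calculate the mice needed as 50 ÷ (labelled fraction × spheres per mouse).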